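Anisotropy assays are supposed to tell how much target protein a lysate holds, since a labelled nanobody rotates more slowly once bound. I read that dissolved nucleic acids lift the signal too, probably through viscosity. A lysate full of them seems to hold target that isn't there.

My other reading concerned nanoparticles crossing air-exposed lung cells. Lines differ in the depth of their surface fluid, and a shallow layer may shorten the journey, making the cells look quick. Each method, then, can credit a feature of the sample's background to the thing being tested.

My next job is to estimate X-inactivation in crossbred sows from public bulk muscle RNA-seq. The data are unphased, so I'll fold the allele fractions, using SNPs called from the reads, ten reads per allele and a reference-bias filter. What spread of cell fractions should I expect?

I also have one reading and no measure of its background, so samples with a high background will pass for samples with a large effect. The X ratio is my anisotropy or crossing speed. General allelic imbalance is my nucleic acid or shallow fluid. A few public pig libraries have it, perhaps because they contain more than one genotype. If mine include any, the spread will be too wide, with spurious cases at the high end.

I can't digest this background away, and I have no established correction, so I need to screen. However consistent the X looks, it can't prove skew alone. For each sow I'll rerun the same calling, filters and fit on the two autosomes closest to X length. A folded value of 0.60 or higher on either puts her sample out, and I'll calculate the spread from those left.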